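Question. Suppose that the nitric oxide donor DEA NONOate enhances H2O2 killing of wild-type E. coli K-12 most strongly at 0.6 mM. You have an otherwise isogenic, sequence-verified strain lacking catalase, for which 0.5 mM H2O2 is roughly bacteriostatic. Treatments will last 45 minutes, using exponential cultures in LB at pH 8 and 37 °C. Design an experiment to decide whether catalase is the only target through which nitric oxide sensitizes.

Model answer. Unrecognised background mutations are a standard concern in such comparisons, but the strain is isogenic and sequenced. The real difficulty is that the known optimum describes cells that possess the target under test. Whenever an agent has opposing actions with different dose requirements, removing one action can move the optimum, and the former best dose may have no net effect.

Nitric oxide is such an agent. About 0.03 mM donor blocks respiration, promoting iron reduction and Fenton damage, whereas 95% inhibition of catalase takes 0.6 mM. That larger amount is also protective, possibly because it lowers free iron. In the mutant, protection can offset the respiratory effect, so using 0.6 mM alone would probably support the false conclusion that catalase is the only target.

Both agents should therefore be titrated in the mutant, with the donor range extended downward. Give priority to 0.06 mM donor with 0.5 mM H2O2. Then test all combinations of 0, 0.06, 0.15 and 0.6 mM donor and 0, 0.25, 0.5 and 0.75 mM H2O2.

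Measure each surviving fraction, S, and compute I = log10[S(both) / (S(donor) × S(H2O2))]. Negative values indicate sensitization and positive values protection. At 0.5 mM H2O2, I should be negative with 0.06–0.15 mM donor, which would establish another target even if it is near zero at 0.6 mM. Only an absence of sensitization over the entire grid would justify saying that no other target is detectable.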